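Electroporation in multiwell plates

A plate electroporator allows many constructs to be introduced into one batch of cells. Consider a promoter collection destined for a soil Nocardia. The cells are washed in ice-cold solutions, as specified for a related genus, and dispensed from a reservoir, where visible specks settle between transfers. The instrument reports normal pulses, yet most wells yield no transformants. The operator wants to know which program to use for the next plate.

Settle the cell preparation before screening programs, because every well inherits its faults. Settling specks indicate aggregates, which cold washing can encourage and which probably receive DNA and current unevenly. Perform the water and glycerol washes at room temperature, watch that each pellet disperses, and ice only the finished cells. The benefit is not established across strains or instruments, so include wells of cold-washed cells from the same culture, with equal density, final chilling and pulse settings. Adopt the temperature that keeps your own strain dispersed and transformable.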